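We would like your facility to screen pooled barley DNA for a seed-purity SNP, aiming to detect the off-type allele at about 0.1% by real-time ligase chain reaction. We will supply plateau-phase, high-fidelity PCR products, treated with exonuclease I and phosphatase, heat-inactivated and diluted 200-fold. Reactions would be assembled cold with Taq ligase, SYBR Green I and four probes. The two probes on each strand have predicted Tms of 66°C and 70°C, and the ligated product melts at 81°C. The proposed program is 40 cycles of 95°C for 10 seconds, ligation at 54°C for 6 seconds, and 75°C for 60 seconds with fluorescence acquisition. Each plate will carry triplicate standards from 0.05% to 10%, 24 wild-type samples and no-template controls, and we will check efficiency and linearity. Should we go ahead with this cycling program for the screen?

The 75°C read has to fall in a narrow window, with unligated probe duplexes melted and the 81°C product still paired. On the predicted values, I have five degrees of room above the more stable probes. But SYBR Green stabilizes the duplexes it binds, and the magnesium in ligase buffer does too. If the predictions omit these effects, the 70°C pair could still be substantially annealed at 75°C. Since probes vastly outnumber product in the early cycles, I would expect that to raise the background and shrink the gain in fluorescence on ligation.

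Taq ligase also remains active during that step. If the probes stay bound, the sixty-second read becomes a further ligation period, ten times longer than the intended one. Would the step be safe if they were mostly melted? I doubt it, because binding is an equilibrium, and probes that look melted by fluorescence can still pair briefly with wild-type template or each other. Each false join is permanent and supplies a perfect template for every later cycle. When only one template in a thousand is off-type, very little of this could make pure seed resemble a contaminated pool. The extra seconds add nothing once the reading is stable, while the opportunity for false joining keeps growing.

I would therefore shorten the 75°C hold to the minimum that gives reliable acquisition on our instrument before running your screen. A melt curve in the actual buffer and dye will settle whether that temperature separates probes from product. I would then establish the detection limit with the shortened program, subtracting three standard deviations from the mean threshold cycle of your 24 wild-type samples and converting that to a frequency on the standard curve. Good efficiency and linearity alone would not show that 0.1% clears the background.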